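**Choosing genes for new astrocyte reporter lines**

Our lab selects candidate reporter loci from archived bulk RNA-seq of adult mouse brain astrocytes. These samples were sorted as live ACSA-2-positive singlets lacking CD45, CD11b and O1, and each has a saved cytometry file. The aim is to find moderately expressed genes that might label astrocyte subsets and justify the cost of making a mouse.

These profiles arise by pooling RNA from every event the sorter accepted. A gate set just above background accepts ACSA-2-intermediate events, which add neuronal and endothelial RNA despite the other gates. An apparent subset marker may therefore belong to another lineage.

1. Separate high and intermediate ACSA-2 events in each file. Check forward and side scatter, because their differing profiles help locate the border.
2. Compute intermediate events divided by total collected events, since samples with the same label can differ in composition.
3. Compare that value and each candidate with Snap25, Tubb3, Pecam1 and Tie1, using log2 transcripts per million. Flag candidates that rise alongside them. Always include the neuronal genes, because RNA-bearing fragments can outlast the neurons destroyed by dissociation.
4. Require qPCR confirmation in a new ACSA-2-high-only sort before designing a construct. This is the decisive step, since it should leave both contaminating signals very low. Run the markers again, as the evidence for this gate is limited to a small set of genes.
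5. Examine tissue sections before finally rejecting a promising gene, because a strict gate could miss a weakly stained astrocyte subset.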